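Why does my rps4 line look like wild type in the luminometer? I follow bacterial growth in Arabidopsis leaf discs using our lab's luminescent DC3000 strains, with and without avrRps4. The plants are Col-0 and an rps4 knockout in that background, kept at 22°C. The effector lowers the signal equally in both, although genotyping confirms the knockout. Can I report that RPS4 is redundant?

Not yet. Grow and infect another batch at 24°C, measured beside the leaves. Columbia lacking RPS4 can resist normally at 22°C yet be fully susceptible two degrees warmer, partly because its accession-specific gene SNC1 compensates in the cool. A luminometer misses the hidden contribution just as plating would.

At each temperature, calculate protection as mean log10 empty-vector signal minus mean log10 effector signal. Subtract the knockout's protection from Col-0's, checking that Col-0 stays protected. Results differ between labs, so confirm the window in your own chamber before claiming redundancy.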